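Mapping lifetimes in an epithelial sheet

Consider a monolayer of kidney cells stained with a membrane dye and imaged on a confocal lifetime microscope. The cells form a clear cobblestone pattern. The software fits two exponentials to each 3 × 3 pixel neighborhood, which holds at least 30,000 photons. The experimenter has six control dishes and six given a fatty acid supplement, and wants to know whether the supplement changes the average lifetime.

In dim recordings, neighborhood fits can give shorter lifetimes than fits to photons pooled per cell, possibly because the slow tail is barely sampled. Here every fit has tens of thousands of photons, and with ample counts the approaches converge. Use the ordinary maps. Calculate τm = a₁τ₁ + a₂τ₂ with amplitudes summing to one, average within each dish, and compare the two sets of dishes. Reports on the low-count offset are mixed, and you can check agreement by summing and refitting a few cells, but this experiment needs no new pipeline.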